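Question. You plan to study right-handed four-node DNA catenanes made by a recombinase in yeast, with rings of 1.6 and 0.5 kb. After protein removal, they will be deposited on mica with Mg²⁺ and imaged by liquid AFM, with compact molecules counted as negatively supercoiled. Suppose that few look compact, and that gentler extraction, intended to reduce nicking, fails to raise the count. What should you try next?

Model answer. The count assumes that the folding caused by one property survives mounting, and that nothing else folds the specimen. If mounting removes most of that folding, a second source can dominate. If the property also opposes that second source, the count can run backwards.

Here, adsorption with Mg²⁺ removes most plectonemic crossings from small DNA. Meanwhile, a right-handed link induces positive writhe, which probably folds a nicked large ring into a loop encircled by its partner. Negative supercoiling would resist this fold. Gentler extraction could therefore preserve more supercoiled molecules while yielding fewer compact ones, and a good preparation would be rejected.

Nicked catenanes do look more clustered than supercoiled ones when the rings are about 1.3 and 0.4 kb. For these somewhat larger rings that is only a suspicion, so the next step is to calibrate the score before changing the extraction again.

Split a preparation, deliberately nick half, and check both halves for supercoiling on a gel. Image them in the same buffer, alongside nicked and supercoiled unlinked plasmids to measure how many crossings survive. Classify every catenane as open, taut, bow-tie, clustered or unclassified before discarding untraceable ones. If the plasmids retain few plectonemes and nicking increases clustering in the catenanes, stop counting compact molecules as supercoiled, and judge the extraction by the gel.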